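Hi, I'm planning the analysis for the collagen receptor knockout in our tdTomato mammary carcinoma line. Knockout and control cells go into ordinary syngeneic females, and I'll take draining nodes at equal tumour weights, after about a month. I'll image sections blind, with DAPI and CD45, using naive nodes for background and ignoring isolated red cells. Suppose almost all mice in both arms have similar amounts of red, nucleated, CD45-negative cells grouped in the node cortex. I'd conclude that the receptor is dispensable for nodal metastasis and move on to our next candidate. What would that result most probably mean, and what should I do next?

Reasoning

The conclusion depends on red, nucleated, CD45-negative cells being carcinoma cells. Naive nodes account for autofluorescence, CD45 excludes most macrophages that have eaten tumour material, and ignoring isolated cells removes scattered debris. Matching tumour weights also limits differences in primary burden. None of these steps excludes resident stromal cells holding tumour-derived protein.

That possibility matters because tdTomato is foreign to ordinary syngeneic mice. A month of drainage from a growing tumour allows time for antibodies to form, and the resulting immune complexes can be captured by follicular dendritic cells. These cells are nucleated, CD45-negative and grouped within the B cell follicles of the cortex. They retain intact antigen for long periods, so the protein could remain fluorescent. Naive nodes would lack this signal because they never received the antigen.

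The proposed pattern fits that explanation well. Equal tumour weights should supply similar amounts of protein, giving similar signal in nearly every mouse whatever the receptor does. True lymphatic metastases usually begin in the subcapsular sinus and tend to vary considerably between animals. Immunity against tdTomato could also remove labelled cells or favour those that have silenced it, further weakening the link between colour and burden.

The result would therefore more probably reflect tdTomato retained on follicular dendritic cells than equal metastasis, although the description alone cannot establish this. The receptor should stay on the list for now. The next step is to stain adjacent sections for CD21/CD35 and for a cytokeratin confirmed to be expressed by this line. A red, keratin-negative meshwork overlapping CD21/CD35 would indicate retained antigen, whereas keratin-positive nests with atypical nuclei would indicate metastasis. Only if confirmed deposits are present and comparable in both arms would the receptor appear dispensable in this model.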